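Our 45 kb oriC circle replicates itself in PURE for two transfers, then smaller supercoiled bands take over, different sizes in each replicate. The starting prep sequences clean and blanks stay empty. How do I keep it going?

You are almost certainly selecting for deletion mutants. Any circle that keeps oriC can use the proteins made by intact ones, and smaller circles finish sooner. Different sizes, a clean prep and empty blanks all point to new deletions in each tube. They probably form by breakage and religation, and limiting that can be enough for a short series.

1. Try crowding first. Add 8% (w/v) dextran 200,000 to every round, including the outer buffer if you dialyse. It can suppress smaller circles, possibly by stabilising DNA or proteins, but is unproven beyond about five rounds and may not clear existing ones. Restart from your clean prep, since transfer two probably already carries deletions.

2. If bands return, purify full-length DNA at every transfer. Run 0.5% low-melt agarose, locate the supercoiled band with a stained side lane, and recover it with agarase, avoiding UV and vortexing.

3. Reduce the amplification per round. Take a time course, stop before full-length product plateaus, and try 1:5 to 1:10 transfers. This buys time but won't prevent takeover.

4. Compartmentalise if longer series need it. In a water-in-oil emulsion, circles that have lost genes can't borrow proteins from their neighbours. Aim for 0.1 to 0.3 templates per droplet, about 0.1 pM for 20 µm droplets, and dilute back to that each round. Check first that one copy expresses enough to replicate. If it doesn't, use a few copies per droplet and keep the gel step. Selection will only protect genes whose products you aren't also supplying.

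5. Remove any hotspots. Nanopore sequence the small circles from three or four replicates. Junctions in repeated promoters or terminators call for diversifying those parts. Scattered junctions suggest breakage or stalled forks, so try less T7 RNA polymerase and use wide-bore tips.

I'd next compare transfers with and without dextran in triplicate for five rounds before piloting an emulsion. Follow the qPCR ratio of oriC to two distant sites, which should rise before bands appear, and freeze some of every round so you can step back. Sequence the final product, since origin mutations can spread without changing its size. If you only need the DNA maintained, keep parallel lineages and reseed from the last clean one.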